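Whatever a method fails to separate, it counts as one. Neuroscientists meet this when they cluster neurons' responses to ask how many variables a brain region encodes. Clusters for related variables probably merge, which helps to explain why the answer tends to come out low. Any tally depends on how well its items were told apart. Now take a job at the bench.

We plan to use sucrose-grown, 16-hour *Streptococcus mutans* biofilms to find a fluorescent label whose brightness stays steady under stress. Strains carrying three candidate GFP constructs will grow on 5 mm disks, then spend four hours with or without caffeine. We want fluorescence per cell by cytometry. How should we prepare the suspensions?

Notice that we'll call every event a cell. Unseparated individuals pool their signal, giving fewer, brighter objects. A clump here corresponds to a merged neural cluster, and if caffeine leaves more clumps, we could reject a steady label as stress-induced. Our merging is physical, though, so we can undo it physically.

And here is something the analogy couldn't tell you. Four hours of caffeine can make these biofilms resist sonication, apparently through an induced lectin that fastens cells to the existing matrix. A routine sufficient for controls leaves large aggregates.

So calibrate on the most resistant treated biofilm. Start around twelve cycles, ten seconds on and ten off, in an ice-cold cup horn, and inspect shorter and longer runs microscopically. Give everything the shortest routine that disperses that sample, checking that control fluorescence survives.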